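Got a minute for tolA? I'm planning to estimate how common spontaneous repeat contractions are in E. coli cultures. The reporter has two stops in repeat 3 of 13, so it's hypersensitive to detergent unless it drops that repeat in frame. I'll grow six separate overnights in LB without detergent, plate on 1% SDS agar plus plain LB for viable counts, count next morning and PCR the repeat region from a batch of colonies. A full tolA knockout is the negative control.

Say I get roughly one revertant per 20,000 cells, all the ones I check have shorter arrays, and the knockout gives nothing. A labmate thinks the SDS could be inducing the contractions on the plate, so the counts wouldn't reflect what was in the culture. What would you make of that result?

Let's write the ratio on the board, with SDS colonies on top and LB colonies underneath, and ask what differs between those plates besides who has contracted.

First, there's your labmate's point that only the top plate sees detergent. The knockout can't settle that, since it has no array to contract, and PCR shows what happened without showing when. But for induction to dominate, a hypersensitive cell would have to survive on 1% SDS long enough to delete the repeat, make TolA, repair its envelope and form a colony by morning. Mutation under selection is mainly a concern when cells linger or keep dividing, whereas these should be stopped quickly and largely killed. Meanwhile, one in 20,000 is unremarkable for a tandem array after an overnight's worth of replication, so we have no excess to explain. A background haze with new colonies appearing over several days would make us reconsider.

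Second, we're assuming that plating efficiency cancels. It may not quite, because revertants face SDS while the denominator doesn't, and very short TolA variants, or cells that contracted just before plating, may tolerate it less well. That would make us undercount. We'd need to lose about 90% to be wrong by an order of magnitude, which is unlikely when much of the linker usually remains and working TolA gives robust SDS resistance. Plating a few revertants of different lengths on both media would size that correction.

So we'd take the result at face value: roughly 5 × 10⁻⁵ of the cells already carried a selectable contraction, and induction on the plate is unlikely to contribute much. We'd report the median and range of the six cultures, since an early event can produce a jackpot, and call it the frequency of in-frame contractions removing repeat 3, rather than a rate per generation or a count of all contractions.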